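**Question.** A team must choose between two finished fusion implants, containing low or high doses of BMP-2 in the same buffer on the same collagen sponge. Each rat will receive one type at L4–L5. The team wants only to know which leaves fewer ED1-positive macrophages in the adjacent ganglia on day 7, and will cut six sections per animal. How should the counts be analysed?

**Model answer.** Every animal receives a carrier, and any activity shared by all groups is invisible in their comparison. Collagen with buffer alone can indeed recruit macrophages to nearby ganglia, probably without contact. Attributing those cells to surgery would be unsafe even with raised ATF-3, which surgery alone can induce as strongly with fewer macrophages.

However, that matters only when the response is being divided among its causes. This team is choosing between complete implants, and the sponge's contribution, including any interaction with dose, properly belongs in each total. The two groups suffice.

Count blind, divide by tissue area, and average the sections to give one value per rat. Compare the groups with the rat as the replicate, and report the difference between implants with its confidence interval.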